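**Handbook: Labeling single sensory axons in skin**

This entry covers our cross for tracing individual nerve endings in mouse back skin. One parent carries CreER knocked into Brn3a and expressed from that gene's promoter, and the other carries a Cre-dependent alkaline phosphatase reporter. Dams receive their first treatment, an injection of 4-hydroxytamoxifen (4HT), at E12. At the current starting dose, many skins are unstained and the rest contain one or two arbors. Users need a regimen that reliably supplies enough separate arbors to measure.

Use an ordinary 4HT titration for this cross. Poor labeling can resist any dose in lines where a Tet-responsive promoter drives CreER, because that promoter may become uninducible unless doxycycline is supplied early in embryogenesis. Here the Brn3a promoter supplies CreER directly. There is no Tet promoter to keep active, so no early treatment is needed.

1. **Confirm both alleles in each animal.** An animal lacking either one will be blank at every dose and would distort the calibration.
2. **Record the plug date and keep the injection at E12.** The set of neurons expressing the driver changes with age, so a fixed day makes doses comparable.
3. **Prepare fresh 4HT and process a known positive specimen with each batch.** These precautions guard against degraded drug and reveal failed staining.
4. **Give one intraperitoneal injection at the current dose, twice that dose or four times that dose, within approved limits.** More 4HT activates more of the available CreER. Record litter survival, because high doses can disrupt pregnancy.
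5. **Include vehicle-only litters.** These reveal recombination without drug, which would weaken control of timing.
6. **Score every skin as blank, traceable or overlapping, using several litters per dose.** Littermates share one injection, so a single litter can mislead.
7. **Select the dose with the highest traceable fraction.** Accept some blanks, since eliminating them often crowds the remaining samples.
8. **Collect at least N/p skins.** N is the number required and p is the traceable fraction. For example, needing 15 when half are usable means collecting at least 30.
9. **Repeat the calibration whenever the reporter changes.** Reporters can differ in sensitivity by orders of magnitude, so the old dose may label everything or nothing.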